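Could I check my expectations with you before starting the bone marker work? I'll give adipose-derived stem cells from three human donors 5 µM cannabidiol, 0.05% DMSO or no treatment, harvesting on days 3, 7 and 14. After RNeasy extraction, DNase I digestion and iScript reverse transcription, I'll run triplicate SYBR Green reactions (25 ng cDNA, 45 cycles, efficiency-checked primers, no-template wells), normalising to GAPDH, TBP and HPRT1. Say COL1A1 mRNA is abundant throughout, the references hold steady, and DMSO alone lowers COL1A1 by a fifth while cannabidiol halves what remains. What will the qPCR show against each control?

Relative qPCR works best on clean RNA from cultured cells, with a well-expressed target, stable references and similar amplification efficiencies. It also assumes that the template being counted comes from RNA. Your adipose-derived stem cells fit that picture well, since they are fibroblast-like cultures without the heavy lipid load of whole fat or the mineral of bone.

Surviving genomic DNA is worth considering, because it could add a constant signal and make the decreases look smaller. To move your cannabidiol-to-DMSO ratio from 0.50 to even 0.55, it would have to contribute about a tenth of the DMSO signal. Each cell has only two copies of the gene, against probably hundreds to thousands of COL1A1 transcripts, and the column and DNase remove most of that DNA. Its contribution should be far below 1%. The scarcer references are more exposed, but should also be comfortably clear after digestion. No-template wells don't test this, so a few reactions without reverse transcriptase are a cheap confirmation.

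Running 45 cycles could produce late primer-dimer signal, but that would have to arise near the target's threshold cycle to matter. Abundant COL1A1 will probably cross in the teens or low twenties, long before such products appear, and the later cycles cannot alter that value.

You should therefore see what you expect. With untreated cells set to 1, DMSO will read about 0.80 and cannabidiol about 0.40. Cannabidiol will be 0.50 relative to DMSO, or one cycle later after normalisation, and 60% lower than untreated, or about 1.3 cycles later, assuming near-perfect efficiency. DMSO itself will be only about 0.3 cycles later than untreated, which may be hard to resolve with three donors. Compare within each donor and harvest day, and report the halving against DMSO as the cannabidiol effect, since the 60% fall includes the solvent's contribution.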